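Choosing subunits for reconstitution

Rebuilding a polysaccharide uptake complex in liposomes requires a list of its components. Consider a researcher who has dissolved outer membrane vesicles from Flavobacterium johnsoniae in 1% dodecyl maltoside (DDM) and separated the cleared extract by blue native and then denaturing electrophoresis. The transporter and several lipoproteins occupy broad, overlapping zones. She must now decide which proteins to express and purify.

The customary approach is to select whatever aligns vertically with the transporter. Broad zones make that reading unreliable, however, and an essential subunit may be left out. The spreading is thought to arise from excess membrane lipid, which remains in the supernatant after solubilisation. Further centrifugation or desalting is therefore unlikely to help.

The extract should instead be washed in the cold before dye is added. As a starting point, 200 µl is mixed with 1.8 ml of native sample buffer containing 0.5% DDM and returned to 200 µl on a 100 kDa regenerated cellulose ultrafilter at about 3,000 × g. The cutoff matters because tighter membranes accumulate DDM micelles, which are roughly 70 kDa. Protein is then reassayed, and 0.5 µl of 5% Coomassie G-250 is added per 20 µl immediately before loading.

Since the evidence is qualitative and confined to one species, equal amounts of washed and untreated protein should be compared. Candidates for reconstitution are then chosen from compact spots that share the transporter's column.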